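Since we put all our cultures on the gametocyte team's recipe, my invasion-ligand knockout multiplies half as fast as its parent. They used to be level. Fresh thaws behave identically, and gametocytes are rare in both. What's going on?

Most likely the new medium has exposed a real cost of the knockout. Gametocyte recipes usually use human serum in place of some or all of the AlbuMAX, and losing an invasion ligand can cost little in AlbuMAX but a lot in serum. The supplement might alter ligand expression or access to red cell receptors, but the mechanism is unclear and ligands may differ. Fresh thaws behaving the same way argue against a culture-acquired mutation, and there are too few gametocytes for conversion to explain the gap.

Compare the recipes, then grow parent and knockout in old and new medium in parallel with the same red cells. Allow two cycles in each first, to limit transient effects of switching. Start at about 0.3% synchronized rings and count over two or three cycles. If the gap follows the medium, swap just the serum component, then any other differences. Try a second heat-inactivated, ABO-compatible serum pool too, since an effect confined to one pool suggests antibodies or another inhibitor, and changing pools should fix it.

If the gap persists in both media, check whether shaking or the blood source changed with the recipe, as both can alter which ligands matter.

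To confirm that invasion is the affected step, add equal numbers of purified schizonts to each medium and count new rings per ruptured schizont about four hours later. Use the old recipe for maintenance and keep early stocks frozen, because the knockout may adapt by switching pathways. A reproducible serum-dependent defect would be worth reporting. Confirm it with an independent clone or complemented line, and give the cost in each medium.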